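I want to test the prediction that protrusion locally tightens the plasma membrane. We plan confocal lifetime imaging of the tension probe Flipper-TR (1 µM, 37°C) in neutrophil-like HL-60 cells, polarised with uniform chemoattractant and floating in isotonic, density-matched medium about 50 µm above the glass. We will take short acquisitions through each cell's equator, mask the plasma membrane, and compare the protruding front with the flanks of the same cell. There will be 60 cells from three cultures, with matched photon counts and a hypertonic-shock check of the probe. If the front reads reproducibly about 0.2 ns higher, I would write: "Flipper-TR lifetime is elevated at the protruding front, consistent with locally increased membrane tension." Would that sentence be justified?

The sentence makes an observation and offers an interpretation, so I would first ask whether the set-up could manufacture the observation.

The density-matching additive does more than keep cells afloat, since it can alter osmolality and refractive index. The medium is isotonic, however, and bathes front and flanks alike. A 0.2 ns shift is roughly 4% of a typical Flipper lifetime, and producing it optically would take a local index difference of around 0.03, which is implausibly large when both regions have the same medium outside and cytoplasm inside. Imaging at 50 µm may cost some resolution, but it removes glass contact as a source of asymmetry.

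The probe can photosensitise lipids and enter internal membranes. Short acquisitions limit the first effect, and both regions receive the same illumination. For the second, the question is whether stray internal signal could affect the two regions unequally. Internal membranes generally have shorter lifetimes, and a protrusion contains few organelles, so contamination would lower the flanks more than the front and imitate the predicted result. The planned plasma membrane mask is the usual remedy, and short equatorial acquisitions suit it well, because the outline is seen edge-on and has little time to move. Matched photon counts address fitting bias, pairing within cells removes differences in loading, and three cultures guard against one unusual preparation. A reproducible difference would therefore be a credible comparison of two stretches of unattached plasma membrane.

That leaves the interpretation. Flipper-TR senses lipid packing, which depends on composition as well as tension, and a polarised cell may sort its lipids. Hypertonic shock confirms that the probe responds without separating those contributions. The sentence, however, only reports a longer lifetime and calls it consistent with higher tension, which remains accurate even if lipids contribute.

If the difference reproduces as described, the sentence is justified. I would proceed as planned and note briefly that composition also affects lifetime.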